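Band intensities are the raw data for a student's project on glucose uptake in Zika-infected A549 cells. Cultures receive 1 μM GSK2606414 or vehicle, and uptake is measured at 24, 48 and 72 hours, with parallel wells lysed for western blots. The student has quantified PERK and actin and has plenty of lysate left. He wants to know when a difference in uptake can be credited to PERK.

A drug-induced difference includes contributions from everything the drug changes. Crediting PERK therefore requires checking the other sensors, which a PERK band cannot do.

A phospho-IRE1α signal is approximately P = a × N × f, where N is the amount of IRE1α loaded, f is its phosphorylated fraction and a is a detection factor. The total signal is T = b × N. Thus R = P/T = (a/b) × f. Under matched detection conditions, the constants cancel between treatments, giving:

Percent inhibition = 100 × (1 − R with drug / R with vehicle).

Because the errors are largely multiplicative, test paired log ratios from at least three independent experiments. Inspect T too, since its loss inflates R.

Crucially, the drug's effect on f varies with time. Limited evidence predicts no change at 24 hours and a partial reduction at 48 and 72. ATF4 and spliced XBP1 cannot stand in for the sensors, because they fade while phosphorylation persists. It follows that P, T and PERK must be blotted at every harvest.

Where both sensors fall, titrate, although separation is unlikely. Without it, attribution needs PERK depletion or an unrelated inhibitor.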